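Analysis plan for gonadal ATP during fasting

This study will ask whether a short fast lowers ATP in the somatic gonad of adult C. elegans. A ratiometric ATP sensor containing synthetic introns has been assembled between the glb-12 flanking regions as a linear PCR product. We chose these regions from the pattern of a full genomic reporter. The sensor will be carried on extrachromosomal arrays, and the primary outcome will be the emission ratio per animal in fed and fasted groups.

All measurement lines will be made with native glb-12 introns in the injection mix. The flanks cannot drive somatic gonad expression without them, and the sensor's synthetic introns are no replacement. Injecting the cassette alone could leave us calculating ratios from background fluorescence.

To avoid recloning, we will amplify intron 1, introns 2 and 3 together, and intron 4 from genomic DNA. Each purified fragment will be injected at 2–6 ng/µL alongside the sensor at 50 ng/µL and myo-2p::mCherry at 2.5 ng/µL. Any carrier DNA will be reduced to allow for the fragments.

The size and mechanism of the fragments' effect are not established. Before the fasting experiment, we will therefore image at least ten animals from several lines, using the genomic reporter and fragment-free lines as references.

An animal will enter the analysis only if the sensor is clearly expressed in its somatic gonad. A red pharynx or sensor signal elsewhere will not qualify it. We will apply this rule equally to both groups and report all exclusions.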